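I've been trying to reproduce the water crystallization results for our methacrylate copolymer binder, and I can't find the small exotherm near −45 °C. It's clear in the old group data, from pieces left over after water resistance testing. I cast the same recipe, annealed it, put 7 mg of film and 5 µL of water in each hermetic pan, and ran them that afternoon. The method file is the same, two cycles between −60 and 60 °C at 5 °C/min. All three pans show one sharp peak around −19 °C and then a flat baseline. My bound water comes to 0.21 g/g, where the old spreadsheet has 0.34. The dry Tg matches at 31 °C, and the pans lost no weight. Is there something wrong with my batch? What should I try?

Your batch is probably fine, and the likeliest difference is soaking time. The old pieces had been through water resistance testing, whereas yours had only a few hours with water, mostly below their dry Tg. The sharp peak at −19 °C is typical of supercooled water outside the film. An exotherm near −45 °C usually comes from tiny, isolated water domains inside it, which take time to develop, and brief cycling to 60 °C is unlikely to make up for that. Low uptake would also explain your lower bound water.

Immerse weighed pieces in excess deionised water at room temperature for about a week before loading the pans, or copy the old test conditions if you can find them. Record weight gain and whitening daily, and run another set at 14 days if the weight is still rising. Blot each, seal it promptly and run the same method, adding water only if the old pans had it. If the exotherm appears and bound water rises, you have your answer. Rerun your three sealed pans after a week as well, but rely on the immersed pieces for your numbers.

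If the peak is still missing once the weight levels off, I would check these in order:

- Your annealing may have been more thorough. Better coalescence leaves fewer places for water to collect, so soak an unannealed piece alongside from the start.
- The old test may have used warm water or repeated wetting and drying. Try a soak at 40 to 50 °C, where the softer polymer should let domains grow faster. Heat may also change the uptake, so compare with your week-soaked pieces.
- The batches may differ in surfactant or salt, which draws in water without necessarily shifting Tg. Soaking an old scrap beside your film is the most direct comparison.

Before comparing your values with 0.34, check how the spreadsheet defines bound water. It may include the water freezing at −45 °C, or use a different enthalpy. Calculate total freezable water from the melt, because the heat of freezing is appreciably smaller in supercooled water. Use the cooling scan to separate free from freezing bound water, since they melt together.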